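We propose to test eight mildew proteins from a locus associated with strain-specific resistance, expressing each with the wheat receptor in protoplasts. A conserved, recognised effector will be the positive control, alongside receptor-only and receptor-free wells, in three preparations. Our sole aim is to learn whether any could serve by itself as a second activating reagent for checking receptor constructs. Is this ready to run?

Single-protein tests overlook activities that need another stimulus to act upon. That could well happen here. With a recognised effector conserved across strains, the locus may encode a suppressor, which would show only as rescue in wells containing both receptor and effector. If you were seeking the cause of strain specificity, blank pairs could mislead you badly.

However, you want a reagent that activates the receptor unaided. A protein that only suppresses fails that requirement just as an inert one does, so a negative is the right answer for both. Run the plan as written, and retain any protein that reproducibly kills with the receptor and spares cells without it.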